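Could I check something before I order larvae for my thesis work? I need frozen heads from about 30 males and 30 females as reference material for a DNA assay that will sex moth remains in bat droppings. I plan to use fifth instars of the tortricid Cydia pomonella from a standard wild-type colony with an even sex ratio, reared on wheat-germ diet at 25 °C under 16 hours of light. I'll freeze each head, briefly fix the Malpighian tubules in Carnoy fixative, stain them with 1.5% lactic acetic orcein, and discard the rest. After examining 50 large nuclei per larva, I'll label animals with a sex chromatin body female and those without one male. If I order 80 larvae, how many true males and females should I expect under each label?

We'd expect about 40 of each, provided the body really tracks sex, so let's see where that could fail. Codling moth females are WZ and males ZZ, and the many W copies in polyploid nuclei form a visible heterochromatin body. Some moths lack a W, and rearranged sex chromosomes can disrupt the body, but we have a wild-type colony of a species in which the marker is well behaved.

Could we miss females because the larvae are too young? By the fifth instar, the tubule nuclei are large and highly polyploid, which suits us well. An occasional nucleus may hide its body, but with 50 examined we're unlikely to overlook it throughout a readable preparation. Our diet, temperature and long days support normal development and give us no reason to expect it to disperse.

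Could the preparation create a body in males, or erase one in females? Brief Carnoy fixation preserves chromatin, and orcein stains what is already condensed. A stray stain particle wouldn't recur as a discrete body inside nucleus after nucleus. The acids could damage DNA, but we're freezing the heads separately, so our reference material never meets them.

That leaves the luck of the draw. With 80 larvae, we expect 80 × 0.5 = 40 of each sex, with a standard deviation of √(80 × 0.5 × 0.5) ≈ 4.5. We get at least 30 of both whenever the female count falls between 30 and 50. With a continuity correction, that is 10.5/4.5 ≈ 2.3 standard deviations either way, or about a 98% chance if all are scored.

So we should expect about 40 true females labelled female and 40 true males labelled male, with essentially none of the opposite sex under either label. We can be confident in ordering the 80 and proceeding as planned.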